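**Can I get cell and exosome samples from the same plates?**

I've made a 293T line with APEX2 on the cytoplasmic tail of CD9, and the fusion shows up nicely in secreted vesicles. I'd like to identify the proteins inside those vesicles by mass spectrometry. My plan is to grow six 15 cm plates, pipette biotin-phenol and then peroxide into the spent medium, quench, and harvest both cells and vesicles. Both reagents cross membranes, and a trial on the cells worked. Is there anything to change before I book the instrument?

**Accepted answer**

You can use the same plates, but **take the medium off first, pellet the vesicles and label that pellet in its own reaction**. Your current order is likely to give well-labelled cells and an essentially empty vesicle lane, and no later concentration step will fix it. The suspected reason is how dilute the vesicles are. Cells and medium might also use up peroxide or quench radicals.

1. Let the cells secrete for about 48 hours into medium made with vesicle-depleted serum. Harvest it before any reagent goes in, and label the monolayers as you did before.
2. Remove cells and debris with 10 minutes at 300 × g and 20 minutes at 2,000 × g. Skip the 10,000 × g spin if you want larger vesicles too.
3. Ultrafilter to about a tenth of the volume and bring the vesicles down with precipitation polymer.
4. Cover the intact pellet with 500 µM biotin-phenol for 30 minutes, then give it 1 mM H2O2 for one minute. Change solutions very gently so that it stays put.
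5. Stop and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide. Only then lyse it, using RIPA plus quenchers.
6. Probe about 25 µg per lane with streptavidin-HRP. You need a smear well above a no-peroxide pellet, however good the cells look.
7. Capture on streptavidin beads, looking for a strong eluate and faint flow-through. Run an unlabelled pellet too, because polymer brings down contaminants.

Confirm that the preparation has the fusion, Alix and CD81 but no calnexin. If the fusion is weak, look for pellet loss and start with more medium.

The evidence for this approach is narrow and qualitative, so get that blot before booking. Also, a labelling radius of roughly 20 nm spans much of a small vesicle, so hits suggest co-packaging and do not establish CD9 binding.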